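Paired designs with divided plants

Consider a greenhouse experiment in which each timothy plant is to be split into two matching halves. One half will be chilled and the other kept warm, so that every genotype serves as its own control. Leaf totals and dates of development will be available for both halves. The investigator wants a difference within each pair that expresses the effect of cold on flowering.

Pairing removes genetic differences, but it cannot rescue leaf counts. In greenhouse timothy clones, the two totals will usually be close even when the chilled half heads far sooner or is the only one to head. Grow both halves together under a stated 16 h photoperiod, because 12 h suppresses flowering and 20 h can override a need for cold. Where both head, subtract the chilled half's days to heading from its partner's. List the other pairs separately, repeat the run, and class genotypes that head only after chilling as cold-requiring at 16 h.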